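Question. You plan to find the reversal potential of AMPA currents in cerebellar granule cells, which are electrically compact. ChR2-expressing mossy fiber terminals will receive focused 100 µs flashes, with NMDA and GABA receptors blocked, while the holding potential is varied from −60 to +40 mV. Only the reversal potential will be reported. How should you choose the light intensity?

Model answer. Poor space clamp is the usual concern, but these cells are compact.

Driving an output site weakly can reduce what it delivers. Near threshold, illuminated terminals may give late, miniature-sized responses, probably through reduced calcium entry. Laboratories differ on this, so anyone reporting unitary strength should check each recruitment curve and measure on its plateau.

For that to mislead, however, the answer must depend on how much transmitter is released. Reversal potential depends on channel selectivity and ion gradients. Opening fewer channels scales the current without moving its zero crossing.

Therefore choose any convenient intensity that gives clear responses, even with frequent failures. Keep it fixed, average sweeps at each voltage, interpolate to zero current and correct for the junction potential.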